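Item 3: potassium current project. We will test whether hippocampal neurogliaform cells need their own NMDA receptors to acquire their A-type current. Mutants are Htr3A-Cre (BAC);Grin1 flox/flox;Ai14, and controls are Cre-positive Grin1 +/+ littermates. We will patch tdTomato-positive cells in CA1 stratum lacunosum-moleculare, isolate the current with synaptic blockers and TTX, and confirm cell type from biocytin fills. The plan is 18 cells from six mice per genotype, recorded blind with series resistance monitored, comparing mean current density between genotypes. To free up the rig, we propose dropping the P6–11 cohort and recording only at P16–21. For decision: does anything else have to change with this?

Recording at P16–21 asks whether the A-type current has been acquired by that age. Losing the younger cohort gives up the trajectory, so a transient delay could be missed, but the endpoint remains useful provided the mutant cells lacked NMDA receptors while the current was developing.

Labelled cells in stratum lacunosum-moleculare are a mixture of types, which the biocytin fills address. Neurogliaform cells also have two embryonic origins, and Htr3A-Cre favours the caudal ganglionic eminence population. That narrows the conclusion equally in both genotypes. Cre-positive littermates control for the transgene, while blinding and series resistance monitoring limit recording bias.

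The less secure equivalence is between a red cell and a cell without NMDA receptors. Ai14 recombines readily and needs only one event, whereas the knockout requires excision of both Grin1 alleles followed by turnover of existing message and protein. BAC-driven Cre can vary in strength and onset among cells, so tdTomato could appear well before receptors vanish, or in cells that never lose them. Nothing in the protocol would reveal this, because the potassium current is recorded under synaptic blockers.

A normal current at P16–21 could then mean that the receptors are unnecessary, or that they persisted long enough to do their job. Showing their absence at P16–21 would not separate those readings. Showing it early would also cover the later age, since excision is irreversible. This needs far less rig time than a full potassium current cohort.

Drop the P6–11 cohort, but first use a few mice per genotype at about P6–8 to measure NMDA-evoked currents in labelled, morphologically confirmed neurogliaform cells, with NMDA antagonists omitted and magnesium block relieved. If responses are clear in controls and consistently absent in mutants, proceed at P16–21 as proposed. If a substantial share of mutant cells still respond, move to an earlier or more complete deletion before collecting the main dataset, because a null result from this cross would not answer the question.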